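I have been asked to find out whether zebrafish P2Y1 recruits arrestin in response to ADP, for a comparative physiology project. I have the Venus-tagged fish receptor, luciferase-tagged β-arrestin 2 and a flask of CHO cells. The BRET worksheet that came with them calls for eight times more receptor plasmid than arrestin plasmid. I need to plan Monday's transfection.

If the fish receptor shares mammalian P2Y1's spontaneous activity, that excess could tie up arrestin beforehand, and I would wrongly call it unresponsive. I don't know that it does, so I'll test it. I'll fix arrestin low and dilute receptor a thousandfold, to well below 1:1, filling with empty vector. Each level gets vehicle, saturating ADP or the inverse agonist MRS2500, assuming it works in fish. A raised baseline that drops with MRS2500 but hardly rises with ADP means I must go lower. I'll keep the level with the biggest repeatable ADP increase.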